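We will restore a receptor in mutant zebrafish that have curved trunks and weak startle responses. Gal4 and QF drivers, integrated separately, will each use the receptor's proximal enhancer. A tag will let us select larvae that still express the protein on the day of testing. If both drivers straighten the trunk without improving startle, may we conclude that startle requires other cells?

Transgene silencing comes to mind first, and because it can vary from cell to cell, you should use your tag to confirm expression in the candidate neurons themselves. I am more troubled that both experiments rely on one element, because a weakness there makes their errors coincide. Two antibodies can both miss a repeat protein present in mouse tissue, possibly because its shape hides it from both.

Here everything relies on the enhancer. In flies, a receptor's own enhancer fragment can impair a behavior unaided, masking its rescue across activators and insertion sites while shape is restored. The cause is unsettled, and in fish this is only a suspicion, but it could make you reject the correct cells.

Please withhold the conclusion until you have compared startle in nonmutant, driver-only larvae and their driverless siblings, matching the rescue's copy number. Also attempt rescue without that fragment, through an unrelated enhancer that demonstrably covers the same neurons and leaves startle normal by itself.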